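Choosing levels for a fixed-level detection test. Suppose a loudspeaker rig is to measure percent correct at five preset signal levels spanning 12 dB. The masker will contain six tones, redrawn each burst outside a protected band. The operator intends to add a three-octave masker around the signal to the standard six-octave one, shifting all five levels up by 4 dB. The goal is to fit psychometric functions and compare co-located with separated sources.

The likely symptom is near-chance performance at all five levels with the new masker, leaving no threshold to fit.

The 4-dB shift reflects only the increase in tone density. With four 45 dB SPL tones and young, normal-hearing listeners in free field, the average rise is about 20 dB. It is unexplained, and listeners, practice and density could play a part. Six tones may behave differently, so check before fixing the levels.

1. Run adaptive, co-located tracks in a few listeners, mixing quiet, broadband, narrow and density-matched broadband conditions. Leave at least 20 dB of extra room, and allow for the matched masker's higher total level.
2. Remove the allowance only if the ranges agree without matching. If they agree only after matching, control the tones near the signal.
3. Centre each range's levels on its measured threshold, and check the separated conditions too.
4. Interleave ranges within listeners, express thresholds relative to quiet, and calculate co-located minus separated threshold for each range.

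Replace the shifted level set with one measured for the narrow masker.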